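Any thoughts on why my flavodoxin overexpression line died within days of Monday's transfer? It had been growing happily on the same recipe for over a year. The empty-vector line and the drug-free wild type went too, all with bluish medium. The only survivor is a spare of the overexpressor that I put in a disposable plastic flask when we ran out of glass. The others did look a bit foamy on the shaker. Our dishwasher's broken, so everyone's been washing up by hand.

My bet is detergent left on the hand-washed glass. Traces can lyse cyanobacteria, releasing the phycocyanin that turned your medium blue. The foam fits too, although lysed cells also froth. Losing the drug-free wild type rules out flavodoxin and the antibiotic, and the survivor in plastic clears the medium, provided it came from the same bottle. Leftover bleach is the runner-up, if anyone soaks flasks in it.

- Protect the survivor first. Split it into new plastic flasks with the usual selection, streak a plate and freeze some. Restart the controls from stocks or pre-Monday cultures.
- Shake a little pure water in a hand-washed flask. Lasting bubbles point to detergent, though their absence doesn't clear it.
- To confirm, split one culture between hand-washed glass, thoroughly rinsed glass and plastic, using the same medium. Death in only the first should settle it within days. If all three die, remake the medium in a clean bottle.
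- Rinse your glassware about ten times in hot tap water and three times in deionised water, which deals with either residue. Autoclaving won't remove detergent.

If rinsed glass still kills them, soak it overnight in 1 M HCl and rinse well, or stay with plastic until the dishwasher is fixed. It's worth keeping your own detergent-free flasks and medium bottles away from the communal sink.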